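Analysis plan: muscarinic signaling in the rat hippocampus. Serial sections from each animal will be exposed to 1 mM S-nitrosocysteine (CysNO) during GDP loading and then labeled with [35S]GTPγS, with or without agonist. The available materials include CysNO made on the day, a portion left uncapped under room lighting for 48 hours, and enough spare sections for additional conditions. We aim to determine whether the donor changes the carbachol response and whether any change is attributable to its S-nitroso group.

Untreated sections will be the reference, and the 48-hour solution will be analyzed as a separate treatment. Decomposed CysNO can almost eliminate receptor-stimulated binding, whereas fresh CysNO enhances muscarinic responses. Using the old solution as the baseline could therefore greatly inflate the enhancement.

Every condition will have its own basal measurement, since fresh donor can raise basal binding. For each animal, percent of control will be 100 × (treated agonist − treated basal) / (untreated agonist − untreated basal).

The aged-stock effect is known only qualitatively, for one donor and aging condition. We will therefore compare our solution with untreated and pH-matched vehicle sections at muscarinic, lysophosphatidic acid and adenosine A1 receptors. Fresh donor barely affects A1, so loss of all three responses will be read as nonspecific interference. The solution will count as a negative control only if it proves inactive.

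We will regard S-nitrosylation as supported if the effect disappears with 1 mM dithiothreitol during labeling, recurs with fresh S-nitrosoglutathione, and is absent with nitroprusside and 8-bromo-cGMP. S-thiolation will remain possible.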